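Add together things that pull in opposite directions, and the total can be small however hard each pulls. Microbiologists see this when they grade fungal pellets with a formula combining roundness and solidity of outline. A recovering mutant gains one while losing the other, so its grade hardly moves although its shape has plainly changed.

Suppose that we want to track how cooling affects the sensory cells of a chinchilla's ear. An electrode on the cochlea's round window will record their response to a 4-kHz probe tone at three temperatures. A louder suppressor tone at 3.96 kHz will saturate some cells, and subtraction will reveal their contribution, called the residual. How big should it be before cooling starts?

The residual is also a composite. These tones select cells where the probe's vibration is greatest, but timing shifts so steeply along that stretch that some currents rise as others fall. Like roundness and solidity, they nearly erase each other. In chinchillas, what remains is about 18 decibels below the probe-alone response, or an eighth of its amplitude. That could leave little room to follow a decline before noise takes over.

A suppressor near 8.4 kHz selects cells closer to the cochlea's base, which answer the probe almost in unison. Their residual is only about 8 decibels down, but it describes the 8.4-kHz region. If that location suits the cooling question, we should use it, with the probe at 30 and the suppressor at 55 dB SPL, and label the results by the suppressor's frequency.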